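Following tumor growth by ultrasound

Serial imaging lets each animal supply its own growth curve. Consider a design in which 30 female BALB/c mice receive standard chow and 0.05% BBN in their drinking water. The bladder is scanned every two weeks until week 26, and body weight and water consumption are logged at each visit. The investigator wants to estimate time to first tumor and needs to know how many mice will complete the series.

Many will not complete it, and bladder scans will seldom show why. Although BBN is known as a slow bladder carcinogen in females, BALB/c females mainly develop invasive urothelial carcinoma of the renal pelvis or ureter. Expect it in nearly nine tenths of evaluable animals by weeks 17–20, and bladder cancer in a fifth or fewer. Upper tract cancer is thus the likeliest cause of wasting and early death, which may remove a third of the group.

Extend the scans to both kidneys and move the final session to about week 17. Check weight, posture, and urine for blood from the first month. Keep the chow constant, because diet can shift the tumor site.

A clear scan cannot exclude disease. From every mouse, including any found dead, section both renal pelves, both whole ureters, and the bladder, and report the sites separately against untreated controls. Invasive upper tract tumor with normal drinking supports the attribution; otherwise, seek another cause.

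The evidence for these rates is limited, so pilot your own supplier and chow before booking the series.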